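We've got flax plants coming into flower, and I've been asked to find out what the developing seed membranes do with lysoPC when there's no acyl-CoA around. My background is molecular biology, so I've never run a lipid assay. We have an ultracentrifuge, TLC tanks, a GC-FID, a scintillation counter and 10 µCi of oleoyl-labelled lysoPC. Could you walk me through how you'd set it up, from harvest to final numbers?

I'd measure labelled PC (transacylation) and fatty acid (hydrolysis), matching added lysoPC to the microsomes' own pool, since excess can favour hydrolysis. Practise unlabelled first.

Tag flowers and harvest 15 to 20 days later. Grind embryos in cold 0.1 M phosphate, pH 7.2, with 0.33 M sucrose. Spin at 20,000 g for 10 minutes, then spin the supernatant, avoiding fat, at 100,000 g for an hour. Resuspend, measure protein and store at −80 °C.

Isolate endogenous lysoPC by TLC and quantify its methyl esters by GC with an internal standard. Incubate 100 µg protein with a matching dose (perhaps 1 to 1.5 nmol, 100,000 dpm) in 100 µl buffer at 30 °C for 0, 5, 15 and 30 minutes, in triplicate with boiled controls. Check dose dependence in flax at 0.5, 2 and 5 times that.

Extract by acidified Bligh and Dyer. Run the lower phase beside standards on silica, halfway in chloroform/methanol/acetic acid/water (85:15:10:3.5), then dry and run fully in heptane/diethyl ether/acetic acid (70:30:1). Stain lightly with iodine, scrape and count. Add diacylglycerol's counts to PC, its probable source. Each band's fraction of lane counts times nmol lysoPC (added plus endogenous) estimates nmol of acyl groups (halve for PC made from two lysoPCs). Report initial rates per mg protein.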